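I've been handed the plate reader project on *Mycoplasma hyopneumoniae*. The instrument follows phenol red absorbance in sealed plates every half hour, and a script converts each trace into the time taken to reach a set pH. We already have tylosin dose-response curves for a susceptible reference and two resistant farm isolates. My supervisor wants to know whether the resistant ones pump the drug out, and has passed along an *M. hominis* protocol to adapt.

The protocol blocks pumps with 20 µg/mL reserpine, but that much inhibits *M. hyopneumoniae* by itself. My reader only sees acid. A late trace would look the same whether the cells retained more tylosin or were struggling with reserpine, and frequent readings won't separate those explanations.

I'll plan around 5 µg/mL. Will that be enough? It can bring a macrolide MIC down a few hundredfold without affecting growth, although that knowledge rests on a single lineage. I can't assume our isolates tolerate it, or that 10 is a safe compromise.

So my first plate gets no tylosin, just about 10⁶ CFU/mL with 0, 5, 10 and 20 µg/mL reserpine at equal DMSO. I want the highest dose whose trace crosses the threshold with the control's. If they all lag, I'll go lower. I'll back that up with daily colony counts for four days.

Then I'll read paired MICs when the solvent control crosses, keeping reserpine-only wells throughout. A repeatable drop of fourfold or more would point toward efflux. No drop would leave the question open, since blockade may be incomplete.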